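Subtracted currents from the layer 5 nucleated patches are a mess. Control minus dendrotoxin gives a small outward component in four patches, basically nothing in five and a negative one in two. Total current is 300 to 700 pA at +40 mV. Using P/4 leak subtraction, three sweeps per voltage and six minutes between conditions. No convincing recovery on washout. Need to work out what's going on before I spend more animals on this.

My best bet is that the true dendrotoxin-sensitive current is small and I'm mostly subtracting drift. Kv1 channels in layer 5 pyramidal cells are concentrated in the axon, which nucleated patches leave behind. A 5 to 10% somatic share would be only 15 to 70 pA, easily mimicked by rundown or reversed by run-up. Washout won't settle it, because the toxin comes off slowly.

Before using another animal, I'll check these in order:

1. Is it drift? I'll compare first and last sweeps within each condition, along with holding current and capacitance transients, especially in the two negative patches. A difference shaped like the total current, or its A-type peak, suggests rundown. Real Kv1 current should appear near -50 to -40 mV and inactivate slowly.
2. Is it noise? P/4 roughly doubles it, and three sweeps won't average that away. I'll subtract the raw traces directly, if saved, and measure mean late current at -30 to -10 mV, where Kv1 should make up more of the total.
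3. Is active toxin arriving? Even frozen aliquots may weaken within weeks, so I'll check when the stock was dissolved. I can test it through the same line on Kv1-expressing cells if anyone has some. If it's more than about four weeks old and I can't verify it, I'll dissolve a fresh vial as a precaution.

Then I'll spend one animal on a pilot, interleaving vehicle and 100 nM toxin with 0.1% BSA throughout. I'll repeat one 200 ms step from -80 to -20 mV every ten seconds, require three stable minutes before applying anything, and average 20 sweeps per condition, collecting leak pulses separately. Block should appear as a drop timed to toxin arrival that exceeds vehicle drift. A whole-cell recording with an intact axon, looking for lower rheobase and spike threshold, will be the positive control. I'll compare threshold from the same membrane potential, since it may fall by only a few millivolts.

If that control fails, I'll replace the toxin. If it works but the patches look like vehicle, I'll stop pulling them and move to whole-cell current clamp for Kv1's role in firing, or axon bleb recordings for the current itself.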